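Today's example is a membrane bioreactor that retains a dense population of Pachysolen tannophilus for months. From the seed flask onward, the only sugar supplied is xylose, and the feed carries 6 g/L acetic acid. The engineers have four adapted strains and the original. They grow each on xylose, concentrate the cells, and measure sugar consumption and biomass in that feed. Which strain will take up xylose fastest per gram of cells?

Ask yourselves whether these cells ever have to change sugars. When yeast must finish glucose and then induce xylose metabolism in acid, a xylose-grown inoculum can hide the best switcher, so we test inocula grown on each sugar. But this reactor never sees glucose. Fully induced capacity is what matters, and the engineers have measured it. So proceed normally. Over a common interval before xylose runs out, divide the concentration drop by time and mean biomass, rank against the original strain, and confirm the winner in the reactor.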